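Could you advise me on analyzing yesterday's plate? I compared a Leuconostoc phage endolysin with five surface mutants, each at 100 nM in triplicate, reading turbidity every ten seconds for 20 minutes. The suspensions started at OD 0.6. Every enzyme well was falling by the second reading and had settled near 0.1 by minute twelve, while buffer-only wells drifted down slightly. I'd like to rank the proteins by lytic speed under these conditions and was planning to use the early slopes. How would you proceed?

Go ahead and rank them by their early slopes, using the plate you already have. Short recordings mislead when a weakened endolysin has a long lag, sometimes over an hour, and is still waiting or falling when the reader stops. That calls for three hours or more of data, with lag and maximal rate reported separately. All your enzyme wells began dropping immediately and bottomed out by minute twelve, so you have already seen your slowest protein finish.

For each well, fit a straight line through the steepest early stretch, using the same number of points throughout. Subtract the buffer-only slope over the matching interval, and express the result as OD lost per minute. Average the triplicates, show their spread, and give each mutant as a percentage of wild type. Look over the raw traces for bubbles or mixing artifacts, and confirm any close rankings with a fresh batch of cells.

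In your methods, state the buffer and the 100 nM dose, and note that no lag was resolved. You need neither a longer run nor a sigmoidal fit.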